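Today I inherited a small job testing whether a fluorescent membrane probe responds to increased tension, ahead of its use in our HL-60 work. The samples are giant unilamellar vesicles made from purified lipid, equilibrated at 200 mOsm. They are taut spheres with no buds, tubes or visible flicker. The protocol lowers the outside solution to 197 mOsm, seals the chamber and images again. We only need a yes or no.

I should dilute as written and treat intact vesicles as being under higher tension. That inference can fail in stimulated HL-60 cells, which can offset even halved osmolarity, possibly through membrane reservoirs or volume regulation. Labs differ on that, so I'll check tether forces when we move to cells.

These vesicles are already taut and contain only lipid in their membranes. They have no spare folds or transporters, so incoming water must stretch the bilayer. I'll image each before and after, exclude any that rupture or leak, and compare the signals.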